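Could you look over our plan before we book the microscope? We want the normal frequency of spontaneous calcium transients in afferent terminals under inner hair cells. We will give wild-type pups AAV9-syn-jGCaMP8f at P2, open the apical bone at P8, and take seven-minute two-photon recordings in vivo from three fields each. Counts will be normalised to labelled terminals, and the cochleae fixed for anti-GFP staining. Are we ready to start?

The part I'd examine is the step from peaks detected to events that occurred. Those numbers agree only if ordinary events are well above the noise. In a tiny structure carrying little label, many aren't, and the recording can look perfectly respectable while omitting most of the activity.

Your terminals are tiny, and their label will be whatever the virus produces in six days. Under those conditions, expect a frequency roughly ten times lower than with transgenic GCaMP6, with about half the hair cells showing no active terminal. Insufficient expression is the likely explanation, though the evidence for it is indirect. You would publish a normal rate that is far too low. Normalising won't help, because a terminal can be visible while its transients aren't, and positive staining says little about brightness in life.

Change the labelling before you book. For a baseline, a well-expressed GCaMP6 is worth more than a newer sensor in short supply, so use Snap25-GCaMP6s, or Cre-dependent GCaMP6f with NeuroD1-Cre. Keep the seven-minute recordings and sample both sides of the hair cells. You should see about four terminals per hair cell in a plane and about 1.6 pooled transients per minute. Save the virus for large contrasts between identically injected groups, and report those rates as lower bounds.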